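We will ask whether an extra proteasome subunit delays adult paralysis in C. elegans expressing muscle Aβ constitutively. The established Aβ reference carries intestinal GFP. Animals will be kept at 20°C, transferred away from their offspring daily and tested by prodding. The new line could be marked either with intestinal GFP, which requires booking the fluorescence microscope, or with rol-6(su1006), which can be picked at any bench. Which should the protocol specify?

The usual concern in a long assay, that young offspring will be counted as healthy adults, is covered by the daily transfers. My concern is that a choice made for ease of picking could introduce a second difference between the groups. A selection aid stays in the animal after selection is over, and any influence it has on the endpoint becomes part of the apparent gene effect.

Here only the subunit line would roll. If rolling postpones paralysis or its recognition, an inactive subunit would appear beneficial.

There are grounds for suspecting this. With inducible muscle Aβ, Rollers paralyze later than intestinal GFP strains carrying the same construct, although their gait might suggest the reverse. The evidence is limited and the cause unknown, so the delay may not extend to constitutive expression. Sharing a marker removes the question for the price of some microscope time, and I would revise the protocol as follows.

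1. Mark the new line with the reference's intestinal GFP, in the same genetic background.
2. Score three populations per genotype, totaling over 100 worms, in each of at least three runs.
3. Compare Aβ by immunoblot, summing monomer and oligomers and normalizing to loading, because lower expression also resembles protection.
4. If Rollers become necessary, give them a Roller Aβ reference. Running both references together should reveal any offset.
5. Calculate differences in time to 50% paralysis only within a run and a marker.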